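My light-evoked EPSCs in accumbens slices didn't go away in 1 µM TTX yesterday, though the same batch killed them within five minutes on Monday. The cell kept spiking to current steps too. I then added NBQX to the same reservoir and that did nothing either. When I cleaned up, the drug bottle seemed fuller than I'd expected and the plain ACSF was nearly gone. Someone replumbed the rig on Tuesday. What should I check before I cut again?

Your drugs almost certainly never reached the slice, and the rig kept drawing plain ACSF. Spiking should have stopped in 1 µM TTX, NBQX failed too, and the bottle levels point to a swapped line or misrouted valve from Tuesday.

- Trace both lines to the chamber, checking which port each stopcock position really opens and looking for a closed clamp, kink or airlock.
- Put water with food dye in the drug reservoir and clear water in the other, mark the levels, and switch exactly as you did yesterday. Only the selected bottle should drain. If both do, the ACSF line isn't closing.
- Measure flow from each line, aiming for your usual rate, typically 2 to 3 ml/min. If the drug line is slow under gravity, reprime it and match the reservoir heights.
- Time the dye's arrival and clearance, since new tubing may have changed your wash-in time. Then flush well and label the valve positions.

On the first cell, confirm that TTX abolishes spikes to current steps. Only if the dye test passes and spikes persist would I try a fresh aliquot. Exclude yesterday's drug comparisons, check anything else recorded since Tuesday, and treat the leftover drug solution as TTX waste.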